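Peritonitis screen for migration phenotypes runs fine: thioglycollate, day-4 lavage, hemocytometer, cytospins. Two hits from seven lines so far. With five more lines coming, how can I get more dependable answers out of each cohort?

The biggest gain would come from testing movement directly, including in your five negative lines. Day-4 counts can hide a defect, possibly because slow cells both enter and leave slowly.

- On day 4, give half of each genotype intraperitoneal LPS (1.25 µg in 250 µL) and half PBS, and lavage four hours later. The PBS arms preserve your usual comparison. A smaller macrophage drop in mutants (genotype by treatment interaction on log counts) suggests impaired exit, though adhesion, death or LPS sensing can contribute. Confirm first that wild-type counts clearly fall.
- Whatever the counts, run transwells on macrophages from the PBS arms, with and without 10 ng/mL MCP-1, comparing each condition separately.
- If mice allow, harvest at 18 to 24 hours to catch delayed entry.

I'd also run each lavage by flow with counting beads, using viability dye, CD45, CD11b, Ly6G, Ly6C, F4/80, Siglec-F and Tim-4. That separates recruited cells from residents and eosinophils more consistently than cytospins. Take blood too, so that a monocyte shortage isn't mistaken for poor migration.

Use sex-matched and age-matched littermates, harvested together and counted blind. Size groups from your existing variance: with a 25% coefficient of variation, about twelve per arm gives 80% power for a 30% drop, or a 1.5-fold interaction. Reserve one batch of aged thioglycollate, since potency varies. Lavage with a fixed 5 mL of cold PBS with 2 mM EDTA, record recovery, and set exclusions for bloody samples and missed injections beforehand.

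Repeat each hit, including the first two, in an independent cohort. For those that hold, co-transferring labeled mutant and wild-type monocytes into the same recipient will show whether the defect is intrinsic to the cells.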